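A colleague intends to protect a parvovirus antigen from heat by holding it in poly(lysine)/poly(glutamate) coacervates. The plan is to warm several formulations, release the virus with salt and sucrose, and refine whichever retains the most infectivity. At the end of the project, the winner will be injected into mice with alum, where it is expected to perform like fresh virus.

The immunization comes too late. Porcine parvovirus prepared this way raises less IgG than free virus even when unheated and infectious, so titer can hide a weaker response. Polypeptides, release solution or undissolved droplets could be responsible. Give mice unheated coacervate-derived virus, free virus in buffer, or free virus in the same release solution, with equal antigen and alum, and compare IgG by ELISA. The third group shows whether the solution needs attention before anyone changes the polypeptides. Move this experiment to the start, and let antibodies choose the formulation.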